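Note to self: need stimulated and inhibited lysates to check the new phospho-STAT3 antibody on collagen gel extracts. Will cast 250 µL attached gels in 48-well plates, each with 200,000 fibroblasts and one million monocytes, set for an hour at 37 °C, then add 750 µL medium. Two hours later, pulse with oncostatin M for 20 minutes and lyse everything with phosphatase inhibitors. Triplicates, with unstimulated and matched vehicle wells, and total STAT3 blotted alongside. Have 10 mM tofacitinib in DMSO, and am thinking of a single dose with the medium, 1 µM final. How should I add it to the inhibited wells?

The gel counts towards the volume, so each well holds 1 mL and the 750 µL of medium needs 1.33 µM tofacitinib to give 1 µM overall. That is only 0.1 µL of stock per well, which calls for an intermediate dilution and a shared batch of medium.

Say the blot shows a strong band with oncostatin M and little with inhibitor. Could anything besides reduced phosphorylation do that? Poor extraction or cell loss would show in total STAT3, and the DMSO is about 0.01% and matched. The monocytes and fibroblasts may generate some IL-6 and raise the baseline, but the unstimulated wells will show this, and that signal is also JAK dependent. For checking an antibody, it does not matter which cell type supplies the band.

Say instead that the band survives the inhibitor. The obvious worry is access through a gel roughly 2.5 to 3 mm thick, fed only from above. However, a small molecule diffuses about that far through dilute collagen in two hours. Even short of full equilibration, the bottom should see a substantial fraction of 1 µM, enough for strong JAK inhibition. Oncostatin M is much larger and has only 20 minutes, so it will mainly reach the upper cells, which have had the most drug. Tofacitinib is neither so unstable nor so heavily protein bound that it needs topping up over this interval. It is reversible, but it stays present if the cytokine goes into the existing medium. There is therefore no reason to cast it into the gel. A blank blot from failed stimulation also seems unlikely, given how strongly fibroblasts respond to oncostatin M.

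Go with the single dose in the medium. Dilute the stock 1:100 in medium to make 100 µM, then add 40 µL of that to 2.96 mL of medium, which covers the triplicate with some spare. Prepare the vehicle identically. Put 750 µL on each set gel, and two hours later add the oncostatin M in a small volume directly to that medium.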